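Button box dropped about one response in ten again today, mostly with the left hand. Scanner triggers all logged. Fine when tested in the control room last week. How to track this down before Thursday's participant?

My best bet is a damaged cable or loose connector on the left-hand side that only fails when routed into the bore. Logged triggers make a general computer or interface fault less likely.

Book 20 minutes and have someone lie in the scanner with the usual cable routing. Press each button 50 times into a text editor, then in the task with the scanner idle, then with EPI running. Watch the interface lights, if it has them.

- If misses come with cable flexing or table movement, reseat the connectors, clean any fiber ends, and remove tight bends. Swap left and right leads if possible, and replace whichever part the fault follows.
- If misses follow the person when the pads change hands, suspect partial presses or finger position. Secure the pad and add practice with feedback.
- If presses register in the editor but not the task, check key mappings and response windows. Misses near triggers suggest the script is clearing the buffer or reading only one key.
- If the interface misses presses only during EPI, have the physicist check for vibration or interference.

First, check today's log for clustering by button or trigger time. After any fix, aim for 100 out of 100 presses during scanning. For Thursday, borrow a spare MR-compatible box, or use right-hand responses if the design allows.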